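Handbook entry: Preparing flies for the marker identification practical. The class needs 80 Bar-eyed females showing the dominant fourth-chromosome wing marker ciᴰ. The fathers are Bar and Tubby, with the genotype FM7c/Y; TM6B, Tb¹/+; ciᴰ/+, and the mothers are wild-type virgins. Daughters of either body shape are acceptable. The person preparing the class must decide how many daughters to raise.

A hasty estimate could inflate the workload by mistaking these Bar, Tubby fathers for FM7-A males. That balancer is an X;4 translocation, whose males depend on an unmarked fourth bearing the X tip and rDNA. They cannot be homozygous for another fourth, and their marked daughters may be scarce. Here Tubby comes from TM6B on chromosome 3, and the X balancer is FM7c, so ordinary ratios apply.

1. Expect every daughter to be Bar, because each receives her father's X.

2. Expect about half to show ciᴰ. The fourth chromosomes assort independently of FM7c, and daughters have two X tips whichever fourth they receive.

3. Ignore body shape when sorting, because the class can use both types.

4. Raise about 80/0.5 = 160 daughters, plus the usual margin for chance and handling losses. Allow food for a similar number of sons.

5. Set up the bottles at full scale and keep the daughters with the wing phenotype. Nothing in this genotype calls for a special test cross.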